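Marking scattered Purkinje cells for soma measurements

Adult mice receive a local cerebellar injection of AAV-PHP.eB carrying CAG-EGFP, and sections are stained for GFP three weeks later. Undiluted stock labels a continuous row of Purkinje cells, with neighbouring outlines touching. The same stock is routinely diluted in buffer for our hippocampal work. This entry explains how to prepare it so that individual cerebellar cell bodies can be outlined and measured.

The CAG promoter drives EGFP directly from a single vector, so expression needs no recombination step. Whole-mixture dilution becomes risky when a TRE-Flpe driver must switch on a separate tTA amplifier. In that system, activation depends nonlinearly on genome copies and each cell type needs its own vector ratio. This preparation has no such switch, and ordinary dilution is appropriate.

1. Dilute the stock 1:10, 1:100 and 1:1,000 in the usual buffer. Fewer particles will transduce fewer cells, and a broad series should locate a useful density.
2. Inject the same volume of each dilution at the same coordinates, with replicates, so that concentration is the only intended difference.
3. Wait three weeks and stain for GFP as usual. Cells carrying fewer genomes will be dimmer, and staining helps reveal their outlines.
4. Choose the dilution that leaves clear gaps between labelled cell bodies while keeping their edges distinct, because both are needed for reliable measurement.
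5. Use that dilution throughout the experiment, so that all groups are sampled in the same way.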